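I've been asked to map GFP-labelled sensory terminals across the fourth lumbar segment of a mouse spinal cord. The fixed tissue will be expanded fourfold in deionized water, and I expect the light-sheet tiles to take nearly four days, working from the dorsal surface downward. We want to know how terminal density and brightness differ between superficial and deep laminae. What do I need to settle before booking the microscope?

My scan order worries me, because depth in the cord will also be time on the microscope. GFP in expanded mouse cord fades over a run this long in plain water. The deep laminae would come out dimmer, and I could miss their weakest terminals and call that sparse innervation.

The most useful change is to add EDTP, also sold as Quadrol. With it, the signal in this preparation looks steady over three to four days of tiling.

First, I'll make it up at 1% by weight, which is 10 g of EDTP plus 990 g of deionized water per kilogram.

Second, I'll use that solution for every expansion exchange and for filling the imaging chamber.

Third, I'll measure the gel dimensions and expansion factor in that solution, and confirm the refractive index. This dose hardly alters the area of uncleared slices, but a swollen gel might respond differently, and my densities depend on the cube of the expansion factor.

Fourth, I'll set the lowest exposure that resolves small terminals, since some bleaching continues even with the additive.

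If we later add a red reporter, or change tissue or recipe, I can't assume the same protection. I would put neighboring slices in fresh medium with and without 1% EDTP, then image the same fields at fixed settings after one hour and after the full planned time and light dose. Dividing each final signal by its one-hour value would keep any early brightening from passing as protection. A larger retained fraction in the treated slices would mean using EDTP. Otherwise I'd cut light or time, and keep it only if it brightened the label enough to lower exposure.

This job is GFP in expanded mouse cord, so I can skip that comparison. I'll expand and image in 1% EDTP and book the four days.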